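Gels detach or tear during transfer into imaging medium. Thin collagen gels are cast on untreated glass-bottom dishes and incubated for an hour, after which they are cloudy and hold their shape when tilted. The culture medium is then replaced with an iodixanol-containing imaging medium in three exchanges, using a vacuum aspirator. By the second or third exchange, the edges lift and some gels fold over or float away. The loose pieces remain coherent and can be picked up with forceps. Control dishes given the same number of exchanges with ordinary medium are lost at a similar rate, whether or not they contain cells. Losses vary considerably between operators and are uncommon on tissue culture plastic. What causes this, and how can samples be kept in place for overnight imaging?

The gels are most likely being peeled off by the exchanges because collagen adheres poorly to untreated glass. Better retention on plastic points to adhesion, and the variation between operators points to aspiration and pipetting force. Cloudy, coherent gels have set properly, and the similar losses in ordinary medium argue against iodixanol as the cause.

The most reliable fix is to anchor the collagen covalently. Plasma-clean the glass or treat it briefly with 0.1 M NaOH and rinse. Apply 1 to 2% APTES in water for 10 minutes, rinse well, then apply 0.5% glutaraldehyde in PBS for 30 minutes, handling both in a fume hood. Wash at least three times with sterile water, since residual glutaraldehyde is toxic to cells, and dry before casting. A good alternative is polydopamine, made by applying fresh 2 mg/mL dopamine in 10 mM Tris at pH 8.5 for an hour and rinsing, although its imaging background should be checked. Poly-D-lysine at 0.1 mg/mL is simpler but holds less firmly.

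Replace the vacuum aspirator with a hand pipette, keep the gel submerged, and add warm medium slowly against the dish wall. Three exchanges of 75% replace about 98% of the liquid, with 10 minutes between them to let the gel equilibrate. Dense iodixanol medium can lift an already loose gel, so raising its concentration stepwise also helps.

To confirm the fix, have the operator with the most losses compare a few cell-free gels on treated and untreated glass using the gentler method, then leave them overnight in imaging medium. If edges still lift, hold them down with a slice anchor or an inert ring outside the imaging area. If gels stay attached but tear, cast them slightly thicker.

For the overnight run, use a humidified chamber and let the dish equilibrate on the stage for 30 to 60 minutes before setting positions. Lifting that appears only hours later in cell-laden gels suggests contraction, which a lower cell density should reduce.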